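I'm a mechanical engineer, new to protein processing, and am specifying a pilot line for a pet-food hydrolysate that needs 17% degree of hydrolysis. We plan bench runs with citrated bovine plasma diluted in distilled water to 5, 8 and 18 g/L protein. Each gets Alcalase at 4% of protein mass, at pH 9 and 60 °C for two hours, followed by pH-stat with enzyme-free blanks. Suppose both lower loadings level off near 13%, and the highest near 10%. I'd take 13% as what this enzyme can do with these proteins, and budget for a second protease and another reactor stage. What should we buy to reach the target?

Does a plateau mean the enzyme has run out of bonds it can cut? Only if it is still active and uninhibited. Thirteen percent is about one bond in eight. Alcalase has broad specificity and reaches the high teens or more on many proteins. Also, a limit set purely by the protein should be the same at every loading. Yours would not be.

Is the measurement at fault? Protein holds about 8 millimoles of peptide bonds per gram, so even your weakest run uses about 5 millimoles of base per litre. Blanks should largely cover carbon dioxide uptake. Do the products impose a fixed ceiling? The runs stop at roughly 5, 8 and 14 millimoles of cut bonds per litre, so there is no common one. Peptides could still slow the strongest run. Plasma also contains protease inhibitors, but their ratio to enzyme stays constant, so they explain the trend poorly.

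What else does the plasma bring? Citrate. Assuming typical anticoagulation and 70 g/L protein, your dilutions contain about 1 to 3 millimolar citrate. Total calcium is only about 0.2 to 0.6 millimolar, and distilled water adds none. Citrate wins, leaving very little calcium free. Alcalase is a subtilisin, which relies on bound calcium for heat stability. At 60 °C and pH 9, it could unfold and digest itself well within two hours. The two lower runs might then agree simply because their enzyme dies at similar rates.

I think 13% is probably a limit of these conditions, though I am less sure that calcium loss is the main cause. Can I test this without guessing the culprit? Citrate and the other salts all arrive with the protein, so dilution never changes their amount per unit of enzyme. Both low runs could be equally suppressed. Dialysis removes these solutes together and keeps the proteins.

Going by limited experimental evidence rather than deduction, dialysed plasma can reach about 19% across such loadings, so untreated plasma falls a third or more short. Which solute is responsible remains unknown.

Buy dialysis tubing with a cutoff near 14 kDa and a conductivity meter. Dialyse cold against distilled water, changing it until its conductivity stays near that of fresh water, about 1 µS/cm. Remeasure protein, because dialysis changes its concentration, and recalculate the dilutions and Alcalase doses. Then run dialysed and untreated plasma side by side at 5 and 18 g/L.

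Hold off on the second protease and reactor. If the dialysed runs pass 17%, as I expect, specify a desalting step ahead of one reactor.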